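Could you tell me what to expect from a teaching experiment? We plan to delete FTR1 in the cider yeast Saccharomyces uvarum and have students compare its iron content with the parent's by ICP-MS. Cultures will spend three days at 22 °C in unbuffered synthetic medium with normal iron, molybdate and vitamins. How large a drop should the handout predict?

Your handout would be treating the amount stored as a gauge of one way in. For anything an organism must have, other routes and adjusted demand may keep that amount nearly constant. With iron plentiful, your students might find no drop and decide that Ftr1 has nothing to do with iron.

Its relative S. cerevisiae can lose this permease with no significant change in iron, copper, cobalt, manganese or zinc, while molybdenum climbs to as much as twice normal. That rise is unexplained and not widely confirmed, and some uptake-impaired strains do lose iron or copper in other conditions. I suspect your species could behave similarly, but can't promise it.

Before printing a number, measure Mo, Fe, Cu, K and Mn in four cultures each of mutant, parent and iron-limited parent under class conditions. Have students look for raised Mo as well as lowered Fe or Cu. If your trial supports the marker, teach high Mo as possible iron deficiency even when iron is normal, with damaged mitochondria as the main rival, and let them test whether added iron reverses it.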